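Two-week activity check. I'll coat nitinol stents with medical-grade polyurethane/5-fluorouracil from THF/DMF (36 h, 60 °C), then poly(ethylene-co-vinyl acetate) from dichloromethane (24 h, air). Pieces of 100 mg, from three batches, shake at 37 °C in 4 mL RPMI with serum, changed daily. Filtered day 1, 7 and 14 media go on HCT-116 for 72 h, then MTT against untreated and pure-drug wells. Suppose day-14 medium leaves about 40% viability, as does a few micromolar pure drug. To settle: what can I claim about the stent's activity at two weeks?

Let's begin with MTT, which reports the total reducing activity of the cells in a well. Anything that kills them or slows their growth lowers it, so we should ask whether a stent releasing no active drug could leave us at 40%.

Residual solvent is the obvious candidate, particularly DMF, which dries slowly. But we would need roughly 0.5 to 1% DMF for that much inhibition, or 20 to 40 mg in 4 mL, released in one day from a 100 mg piece after thirteen medium changes. That isn't credible. THF and dichloromethane are much more volatile, and their residues would mostly leave during drying and the early washes.

What about nickel or polymer additives? We would need roughly tens of micrograms of nickel or more each day, far above what we expect from coated, passivated nitinol. Medical-grade polyurethane and the vinyl acetate copolymer are also unlikely to shed strongly toxic amounts after two weeks of extraction. By comparison, 3 µM 5-fluorouracil in 4 mL is only about 1.6 µg, which a drug-loaded coating can readily supply.

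We might also wonder about the medium ageing, but each sample spends only a day with the stent. That costs a little glutamine, nowhere near enough to explain a 60% drop. Without active drug, we would expect day-14 wells to look close to untreated ones, and a drug-free coated piece would confirm that directly.

So you can claim that at two weeks the stent still releases enough active 5-fluorouracil over 24 hours to inhibit HCT-116 substantially in vitro, with an effect comparable to a few micromolar free drug. Because the medium is changed daily, this reflects continuing release. We should treat that concentration as an approximate biological equivalent, and describe the result as reduced viability or growth, since MTT doesn't establish that 60% of the cells died.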